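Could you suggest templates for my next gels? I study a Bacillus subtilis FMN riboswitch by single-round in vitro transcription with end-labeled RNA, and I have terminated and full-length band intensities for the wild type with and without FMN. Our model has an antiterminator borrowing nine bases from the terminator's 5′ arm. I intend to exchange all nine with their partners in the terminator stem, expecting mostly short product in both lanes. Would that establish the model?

A nine-pair change could mislead you. Flipping a pair, meaning exchanging its bases across the stem, preserves complementarity, GC content, and the U-tract, yet as few as four flips at the loop end can impair termination. You could destroy the antiterminator and still get a strong full-length band. I would proceed as follows.

1. Mark the nine terminator pairs whose 5′ bases also belong to the antiterminator.

2. Make templates with one, two, three, and more cumulative flips from the loop end of that segment, then a separate series from its other end. Skip no sizes, since only two or three flips may be usable.

3. For the wild type and every mutant, make a partner template lacking the aptamer and the antiterminator's upstream strand. These matter most, because they show how each terminator performs without competition. A disrupted U-tract cannot tell you that.

4. Transcribe the complete templates with and without FMN beside their partners, in replicate and at identical nucleotide concentrations. With end labeling, readthrough is full-length/(full-length + terminated), using background-subtracted intensities.

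5. Keep mutants whose partner reads through about as little as the wild-type partner, judged against replicate scatter and the size of the FMN response.

If the partner terminates normally, mostly short product in both conditions supports your model, whereas persistent long product suggests an unintended fold with upstream RNA. If the partner leaks, long product reflects terminator damage and does not count against the model. Rest your conclusion on the smallest locked-off mutants, and check that both series agree. If none qualifies, mutate the antiterminator's upstream strand where FMN binding permits.

The four-flip figure rests on thin evidence from cellular reporters, and the cause is unknown. Let your partner lanes set the limit, whatever the predicted hairpin energies say.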